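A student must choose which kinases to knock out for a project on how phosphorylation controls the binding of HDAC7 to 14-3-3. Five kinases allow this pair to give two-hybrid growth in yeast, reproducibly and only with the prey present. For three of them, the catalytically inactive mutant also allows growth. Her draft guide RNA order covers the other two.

**Is the order ready?**

No. The three omitted kinases remain undetermined, so she could miss a real regulator.

**Why don't the plates exclude them?**

A kinase may both bridge the partners and phosphorylate HDAC7. If bridging alone gives growth, losing catalysis changes nothing visible.

**How should she choose her knockouts?**

She should express HDAC7 in mammalian cells with active kinase, comparably expressed dead kinase or empty vector, for all five hits. Kinases qualify when the active form raises both HDAC7 phosphorylation and 14-3-3 binding above both controls, beyond replicate variation.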